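# Immunostaining large vesicles attached to fixed macrophages

## Detergent strips vesicles after fixation

J774A.1 macrophages stimulated with an E. coli membrane fraction carry large extracellular vesicles, about 0.5–3 µm across. Even after paraformaldehyde fixation, these detach in just 0.01% SDS plus 0.004% Triton X-100, leaving pits in the cell surface. At 0.0015% SDS plus 0.0006% Triton, they stain and many stay attached.

Even this mild protocol loses numerous vesicles, by a fraction that isn't established. Treat stained counts as lower bounds, and handle all groups identically.

Poor lipid fixation, or a membrane already separating vesicle from cell, might explain the detachment, but neither has been shown to. Washing may cause much of the loss during mild staining, and less detergent would not prevent that part.

## Permeabilizing with trace detergent

1. Fix in 4% paraformaldehyde in PBS for 45 minutes at 37 °C, then rinse gently. Avoid shaking or pipetting directly onto the cells throughout.
2. Mix 150 µL of 0.1% SDS, 60 µL of 0.1% Triton X-100 and 9.79 mL of PBS. This gives 0.0015% SDS and 0.0006% Triton.
3. Permeabilize in this mixture for 8 minutes at room temperature, then wash once, carefully, with PBS.
4. Block with 5% bovine serum and wash, then apply primary and secondary antibodies in PBS for an hour each. Keep these solutions and their washes detergent-free.
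5. Mount with DAPI and image by confocal microscopy.

The fixation and washing conditions are workable, though not proven better than others.

If staining is weak, first try raising the detergents in small steps, judging internal signal against no-detergent and isotype controls and rechecking retention. Stay well below the detaching mixture, which is only about seven times stronger.

## Other cells, antibodies and detergents

This behavior is known for one cell line, stimulus and antibody target. It isn't established for other cells, including primary macrophages, for other antibodies, or for routine 0.1% Triton alone. For surface epitopes, stain without permeabilizing, as usual, but still wash gently.

## Checking vesicle retention

Count vesicles on the same fixed cells by transmitted light before and after staining, comparing PBS, the mild mixture and your usual detergent with identical washes. If yours retains vesicles, keep it. If the mild mixture retains more and stains internally, switch. If PBS loses as many, handle more gently. If you can't check, use the mild mixture.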